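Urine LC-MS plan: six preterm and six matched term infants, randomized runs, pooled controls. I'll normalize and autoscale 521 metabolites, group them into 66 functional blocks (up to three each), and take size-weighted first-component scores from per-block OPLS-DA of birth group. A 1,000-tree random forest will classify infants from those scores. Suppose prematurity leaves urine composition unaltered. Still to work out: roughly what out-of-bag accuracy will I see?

With no real difference, honest accuracy should average about 50%. Could the blocking distort that? Overlap makes scores correlated, but cannot create group information, and size weighting merely rescales variables, which trees ignore.

The damaging step is OPLS-DA, which uses all twelve labels to choose each block's weights. Blocks average roughly 8–24 metabolites, ample to fit noise in twelve infants. As a rough estimate, many scores will correlate with birth group at 0.6–0.8, and some may separate the groups completely. The forest then receives 66 predictors already tuned to the answer. An out-of-bag infant is withheld from a tree, but its label has already shaped its scores.

A valid estimate requires refitting scaling, OPLS-DA and the forest with each matched pair held out, then projecting that pair into the fitted models. Rerunning the whole pipeline with labels swapped within pairs will give the null distribution.

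As planned, expect out-of-bag accuracy of roughly 90–100%, or 11–12 infants correct, entirely through label leakage.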